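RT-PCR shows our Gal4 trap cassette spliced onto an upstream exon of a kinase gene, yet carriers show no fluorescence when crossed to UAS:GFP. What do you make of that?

My best bet is that the transcript doesn't make functional Gal4, most likely because the fusion is out of frame. RT-PCR shows that splicing happens, but says nothing about translation. Sequence the product and follow the reading frame from the kinase's start codon through the junction into Gal4. If the upstream exon is noncoding, check whether Gal4 has its own start codon and whether an upstream one could interfere.

Meanwhile, cross the same UAS:GFP fish to a proven Gal4 driver, because UAS reporters often become silenced by methylation. Weak or patchy offspring mean you need a different reporter stock. Confirm too that the embryos you scored inherited both transgenes, as only a quarter will if both parents are heterozygous.

If frame and reporter are fine, expression may simply be too low, too restricted or later than you looked. RT-PCR can detect a rare splice product even when most transcripts skip the cassette. Do an in situ for Gal4 and the kinase, and examine embryos from days 1 to 5 by confocal or with anti-GFP staining. If your RNA came from very early embryos, it may have been maternal, so try a carrier mother as well.

Plenty of in-frame transcript with no GFP points to the fusion protein. An upstream signal peptide, transmembrane segment or lipid anchor can keep Gal4 out of the nucleus, and some fusions are just unstable. Check what the retained exons encode, then inject mRNA for the fusion into UAS:GFP embryos, with plain Gal4 mRNA as the positive control. If the cassette is attenuated Gal4-FF without its own start codon, even a sound fusion may be too weak at endogenous levels. Excess mRNA can hide that, so compare it with a Gal4-VP16 version at low doses, and use Gal4-VP16 in future fusion traps if it's clearly brighter.

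A frame or fusion problem won't improve with more crosses. If you want a driver for this gene, make a CRISPR knock-in with Gal4 in frame behind a 2A peptide. Before discarding the line, though, incross it and measure the normal kinase transcript in homozygotes, because a dark trap can still be a useful mutant.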